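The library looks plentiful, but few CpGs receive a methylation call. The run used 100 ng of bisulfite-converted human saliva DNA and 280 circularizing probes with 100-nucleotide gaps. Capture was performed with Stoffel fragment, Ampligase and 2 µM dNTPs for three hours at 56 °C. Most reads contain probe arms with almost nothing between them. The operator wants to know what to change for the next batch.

Suspect too much dNTP, even though Km suggests adding more. Empty and chimeric circles compete with true captures, and faster synthesis does not ensure more inserts. Repeat at 5 and 50 nM, filling for 16 hours at 50 °C. Include a 500 nM comparison, because this remedy has a mixed record across laboratories and needs confirming with your panel. Sequence each reaction instead of trusting its yield. Adopt the insert-rich condition that covers the most CpGs. Even after the fix, an unbalanced pool may deliver only around half its targets.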